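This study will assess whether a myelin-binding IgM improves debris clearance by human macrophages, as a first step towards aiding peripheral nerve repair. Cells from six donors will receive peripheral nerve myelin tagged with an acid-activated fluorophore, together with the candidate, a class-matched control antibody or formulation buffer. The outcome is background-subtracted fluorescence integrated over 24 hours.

Use candidate versus buffer as the primary comparison, reserving the control antibody for specificity. Control IgM can suppress myelin uptake and so flatter an ineffective candidate. That evidence is narrow and comes from microglial cultures, so we will measure control/buffer in these macrophages.

We will report candidate/buffer, control/buffer and candidate/control, calculated within donors, with 95% confidence intervals back-transformed from log ratios. Improved uptake requires a candidate/buffer interval entirely above 1. Specificity additionally requires the same of candidate/control. Exceeding the control antibody alone will not count as improvement.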